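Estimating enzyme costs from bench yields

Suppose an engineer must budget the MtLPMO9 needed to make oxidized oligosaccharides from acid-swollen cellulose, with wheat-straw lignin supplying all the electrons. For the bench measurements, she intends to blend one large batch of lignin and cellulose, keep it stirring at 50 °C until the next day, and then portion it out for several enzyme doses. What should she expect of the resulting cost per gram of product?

A cost taken straight from these yields risks making the enzyme look needlessly expensive. Keeping this lignin with swollen cellulose for a day at 50 °C before MtLPMO9 enters lowers oxidized sugar output, even though nothing is discarded. Laboratories report differing outcomes, so she should check at one dose, running triplicates of the held blend against cellulose given unsoaked lignin and enzyme together. Both need enzyme-free blanks and equal reaction times. Unless the held blend does at least as well, she should build the dose series and the budget on simultaneous addition.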